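Dear student,

It is tempting to decide that cells must touch to exchange lipid when none crosses a fine-pored insert between them. But unfiltered medium from the donor cells can transfer it without contact. The insert possibly strains out the carriers.

It is equally tempting to blame the DNA-removal column when sputum RNA remains contaminated. Probably the DNA was sealed inside bacteria, since beating the sample with small beads first lets the column clear it. In both cases, two things that needed to meet were apparently kept apart.

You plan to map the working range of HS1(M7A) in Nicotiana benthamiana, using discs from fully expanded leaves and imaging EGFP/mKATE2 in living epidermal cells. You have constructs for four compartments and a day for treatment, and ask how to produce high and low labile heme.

Anything you add faces a partition too, with the leaf's cuticle and cell boundaries replacing the insert or bacterial wall. Whatever stays outside will make the sensor's range look too narrow. Hemin, the natural choice, can do nothing detectable without surfactant, even in the cytosol, probably because it enters poorly.

You can't smash cells you mean to image, so enlist their metabolism. For high heme, give 0.5, 1 and 2 mM 5-aminolevulinic acid for 24 hours in darkness. For low heme, give 125, 250 and 500 µM gabaculine for 24 hours. Against mocks, expect lower and higher ratios respectively in cytosol, plastids and mitochondria, with little nuclear change. Others report mixed outcomes with hemin, so test it beside these before relying on it.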